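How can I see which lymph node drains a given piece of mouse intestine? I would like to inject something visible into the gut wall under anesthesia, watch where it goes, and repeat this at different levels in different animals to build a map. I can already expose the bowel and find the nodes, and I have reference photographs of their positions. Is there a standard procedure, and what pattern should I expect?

Buy black Chinese calligraphy ink, because the tracer matters more than anything else here. It stays where you inject it and shows the node in seconds. AMI is known to work.

Don't use India ink just because it is also black. Both it and graphite leave a spot with no visible drainage, so a perfect injection looks like a failure. The usual 2% Evans blue and Chicago blue have the opposite fault, draining readily but spreading too broadly to link one segment to its node.

Check the ink first by injecting it undiluted into the ileal subserosa. Keep it if the deposit remains tight and a lymphatic and node turn dark within a minute.

For each mapping injection, arrange the nodes so that you can see them and start your video. Enter the wall horizontally with a 29G needle, bevel up, and give 10 µl. You should raise a small pocket under the serosa, which means you missed the lumen. Follow the vessel to its node and take a still at one minute. When good pockets fail to drain, try another ink before changing your technique.

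Number the four small-intestinal nodes from proximal to distal. The duodenum should mark node 1, the upper jejunum nodes 1 and 2, the lower jejunum nodes 3 and 4, and the ileum node 4. The caecum and ascending colon go to the separate large node nearest the caecum, the transverse colon to a smaller colonic node, and the descending colon to the caudal node.

This advice comes from visual observations with a single brand of each ink, so verify your map. Put fluorescent antigen into the same sites in different mice and do flow cytometry 24 hours later. Only mapped nodes should contain labeled dendritic cells. Give each node its own tube, as pooling can weaken the signal about fourfold.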